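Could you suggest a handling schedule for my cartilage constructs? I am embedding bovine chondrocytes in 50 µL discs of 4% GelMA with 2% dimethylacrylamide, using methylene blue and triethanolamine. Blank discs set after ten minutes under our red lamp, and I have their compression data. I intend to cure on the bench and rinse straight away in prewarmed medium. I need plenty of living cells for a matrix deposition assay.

Move both curing and rinsing to 4 °C. Most of the dimethylacrylamide can remain free in a newly set disc, and warmth makes it much more toxic, so even a prompt warm rinse is insufficient. Give each disc two ten-minute washes in 3 mL of cold medium, then change the medium before incubating.

Fix the chilling time and repeat your compression measurements, because precooling stiffens some GelMA gels. This protection is unproven in chondrocytes, so check their cold tolerance and compare survival with bench-cured discs on days 0, 1 and 7.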